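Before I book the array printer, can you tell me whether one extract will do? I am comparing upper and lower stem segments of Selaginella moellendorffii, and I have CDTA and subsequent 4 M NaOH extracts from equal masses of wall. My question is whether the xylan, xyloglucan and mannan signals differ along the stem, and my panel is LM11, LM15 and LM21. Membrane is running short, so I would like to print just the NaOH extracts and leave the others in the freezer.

Yes, print just the NaOH extracts. The customary split between solvents goes wrong in spikemoss when people look for pectin only in CDTA. Those epitopes come out mainly in alkali, so pectin antibodies belong there, including JIM5, which can still bind after 4 M NaOH. Your three antibodies all recognize hemicelluloses, however. In this plant their signals lie almost entirely in the NaOH extract, so the customary choice suits your question and CDTA arrays would add little.

Print a dilution series of each sample, with upper and lower segments on the same membrane so that they share incubation and development conditions. Make one membrane for each antibody and another for a control without primary antibody.

Subtract background and choose unsaturated spots corresponding to the same starting wall mass. Average the replicate spots, then compare upper with lower segments within each plant, one antibody at a time. Report the differences as relative signals of alkali-extractable epitopes. The antibodies differ in binding strength, so a brighter LM21 spot than LM11 spot does not show that there is more mannan than xylan.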